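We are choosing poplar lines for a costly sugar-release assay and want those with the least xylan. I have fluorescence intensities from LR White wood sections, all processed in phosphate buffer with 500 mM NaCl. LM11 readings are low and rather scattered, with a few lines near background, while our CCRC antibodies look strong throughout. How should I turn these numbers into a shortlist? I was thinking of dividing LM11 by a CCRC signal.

Hold off on ranking, because your lowest readings may reflect the buffer. LM11 belongs to a rat antibody series that can bind unpredictably at 500 mM NaCl. Mouse CCRC antibodies are routinely used at that concentration, so dividing by their signal will not correct the error.

First, take replicate serial sections from a few lines and label them with LM11 at 100 and 500 mM NaCl, both in 10 mM potassium phosphate, pH 7.2. Use the assigned concentration for every wash and the secondary dilution. Match antibody lots, dilutions, incubations and camera settings, and give each condition known positive tissue and a no-primary control. This check matters because the effect has only informal support from Arabidopsis.

Should specific signal improve at 100 mM, relabel every line that way and rank from the new images. Should the positive tissue remain weak in both, examine your antibodies. Lines that stay dark beside a bright low-salt control have little accessible epitope, but masking or substitution can cause that, so confirm their xylan content chemically before calling them low in xylan.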